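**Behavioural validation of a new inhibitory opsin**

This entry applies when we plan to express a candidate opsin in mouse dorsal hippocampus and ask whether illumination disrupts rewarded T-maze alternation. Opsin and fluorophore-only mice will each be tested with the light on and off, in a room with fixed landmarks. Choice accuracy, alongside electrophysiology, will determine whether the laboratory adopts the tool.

1. Pilot both stationary and rotated alternation. In rats, stationary testing misses a deficit from chemogenetic subicular inhibition that rotation reveals. With a different species, target and silencer, a similar benefit is only a possibility.
2. Pretrain every mouse on both versions of a cross-maze task, so that testing does not measure surprise at a new procedure.
3. Start from the south with north blocked, and force a rewarded east or west visit. This sets the location to remember.
4. On rotated trials, remove the mouse and turn the maze 90° or 180°, varying angle and direction unpredictably. This makes the arms' own features unreliable.
5. Block the new north arm, release from the south, and reward the room location opposite the sample, so that landmarks and direction stay valid.
6. Interleave the versions with equal delays and handling, and counterbalance light order, to keep the comparison fair. Compare the virus-by-light interaction across tasks.
7. Validate on the stationary task alone if it shows the deficit just as distinctly. Keep rotation if it increases the deficit and controls remain well above chance.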